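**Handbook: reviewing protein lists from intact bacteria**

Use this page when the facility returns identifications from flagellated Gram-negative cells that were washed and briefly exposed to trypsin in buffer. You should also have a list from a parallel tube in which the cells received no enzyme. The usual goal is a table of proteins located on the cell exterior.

A quick subtraction can wrongly label soluble exported proteins, such as FlgM, as surface-exposed.

1. Verify that both supernatants were digested for about 20 hours after cell removal, so that their digestion is comparable.
2. Separate surface-anchored, secreted and cytoplasmic proteins before subtracting. Trypsin can change release or recovery, leaving secreted proteins undetected even in a fully digested control.
3. Label trypsin-only secreted hits "protease-dependent recovery," because their detection does not establish location.
4. Check important hits by immunoblotting pellets and supernatants, since evidence is limited and the cause is unknown.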